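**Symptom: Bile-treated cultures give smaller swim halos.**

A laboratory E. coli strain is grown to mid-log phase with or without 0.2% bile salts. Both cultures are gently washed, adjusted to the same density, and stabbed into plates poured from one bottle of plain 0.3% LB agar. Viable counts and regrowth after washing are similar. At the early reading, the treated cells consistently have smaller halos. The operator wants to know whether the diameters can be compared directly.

**Possible cause to consider:** Halo comparisons become unreliable when bile salts are an ingredient of the plate. As little as 0.1% can weaken 0.3% agar, so a halo may widen without any change in the cells, or a real decrease may be hidden.

**Diagnosis:** Here the bile was in the growth broth and was washed away. Both sets of cells entered the same plain agar, so they met the same resistance. No agar adjustment is needed.

**Action:** Compare the diameters as usual. Measure each halo in two perpendicular directions at the same early time and average the readings. Calculate the treated minus untreated difference for each independent pair of cultures, then report the mean difference with its confidence interval.

**Interpretation:** State that prior bile exposure reduced subsequent spreading in bile-free agar. Keep the early reading as the main result, because cells may recover once bile is removed. If the difference is no longer detectable later, that would not cancel the early finding or show that bile had no effect during exposure.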